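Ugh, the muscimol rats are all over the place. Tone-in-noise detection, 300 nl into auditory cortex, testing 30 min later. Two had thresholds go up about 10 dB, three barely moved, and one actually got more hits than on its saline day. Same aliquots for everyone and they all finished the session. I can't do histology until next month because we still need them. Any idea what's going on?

My best bet is uneven inactivation from cannula placement or partly blocked injectors. Rats can also detect tones fairly well without auditory cortex, so even good infusions may give small effects.

First compare false alarms and d' with each rat's usual daily range. If the improved rat also made more false alarms, it probably just responded more freely.

Then repeat bilaterally with interleaved saline days, tracking a bubble in the line to confirm delivery and leaving injectors in for two minutes afterwards. If the same rats respond, suspect placement. If different ones do, suspect delivery or behavioural noise.

For consistent nonresponders, try 500 nl, accepting more spread, or check whether cortical tone responses disappear. Infuse fluorescent muscimol before perfusion next month to estimate coverage.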